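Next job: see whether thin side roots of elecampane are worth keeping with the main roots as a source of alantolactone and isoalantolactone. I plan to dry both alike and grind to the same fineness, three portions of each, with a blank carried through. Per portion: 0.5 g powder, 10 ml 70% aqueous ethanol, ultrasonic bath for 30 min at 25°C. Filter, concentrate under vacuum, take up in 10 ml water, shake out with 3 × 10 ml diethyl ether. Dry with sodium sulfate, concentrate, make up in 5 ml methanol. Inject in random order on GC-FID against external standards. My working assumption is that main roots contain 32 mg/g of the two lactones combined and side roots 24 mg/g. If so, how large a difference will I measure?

Both lactones are fairly lipophilic, dissolve well in 70% ethanol and move readily from water into ether. Could 20 ml per gram cap the yield and flatten the difference? The richer root supplies only 16 mg to 10 ml, or 1.6 mg/ml, well below what this solvent should hold, so saturation is not a concern. Small losses from incomplete extraction, liquid left in the powder and transfers should take about the same fraction from both root types, since they are dried and ground alike.

At full recovery, main roots give 16 mg in the final 5 ml of methanol (3.2 mg/ml), and side roots give 12 mg (2.4 mg/ml). Both are easily measured by GC-FID.

I should therefore measure a difference close to 8 mg/g, with side roots about 25% lower. At an illustrative 90% recovery, that would be roughly 29 versus 22 mg/g. Triplicates agreeing within several percent will resolve this clearly. With three quarters of the main roots' content per gram, the side roots would be worth keeping.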